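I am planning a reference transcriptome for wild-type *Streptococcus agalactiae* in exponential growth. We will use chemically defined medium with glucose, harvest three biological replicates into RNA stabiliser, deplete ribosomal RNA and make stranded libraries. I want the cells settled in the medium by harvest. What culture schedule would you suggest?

Letting a population settle into new conditions can mean two things. Individual cells adjust, but heritably faster growers also multiply at the others' expense, until the label no longer describes the culture. Cell biologists meet this pattern when a hamster line chosen for lacking a surface sugar fills within weeks with cells that make it, though where those cells come from is unknown.

A long settling period would give such a minority its chance in your flasks. Pooled RNA would blend its expression with the wild type's, and you could mistake a mutation's effects for a response to the medium.

For *S. agalactiae*, the known risk is enrichment of *fabT* mutants within one to three defined-medium overnights. FabT represses fatty acid synthesis genes, so those transcripts could look misleadingly abundant. Do your overnights in Todd Hewitt, from three colonies, and regrow in fresh broth to an OD600 around 0.4. Save pellets, wash twice, and inoculate defined medium at 0.05. Harvest that day at 0.4, after three doublings, checking that the slope of log OD has steadied. Before making libraries, sequence *fabT* from the saved pellets and from bulk DNA of each harvest, and replace any culture showing mutant peaks.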